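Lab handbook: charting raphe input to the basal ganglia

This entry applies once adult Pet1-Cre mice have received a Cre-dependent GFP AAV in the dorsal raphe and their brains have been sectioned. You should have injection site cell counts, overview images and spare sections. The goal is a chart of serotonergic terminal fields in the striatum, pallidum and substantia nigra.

1. Stain every field for GFP, serotonin transporter and serotonin. Even FLEX vectors can express without Cre, so largely serotonergic cell bodies do not guarantee serotonergic axons.
2. Collect high-resolution confocal stacks and require either marker to follow each GFP fiber across planes, because crossing axons mimic overlap.
3. Chart only confirmed fields, since converging strays could imitate a target. Record other fibers as unconfirmed, as genuine ones sometimes stain faintly.
4. Divide colabeled by total GFP length per region and mouse. Strays may approach a tenth, but evidence is limited and preparations vary.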